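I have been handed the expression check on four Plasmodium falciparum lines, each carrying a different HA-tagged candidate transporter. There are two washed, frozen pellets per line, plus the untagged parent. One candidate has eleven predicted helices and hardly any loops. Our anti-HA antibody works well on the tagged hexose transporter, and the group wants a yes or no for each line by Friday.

Ordinarily I would skip boiling and use 37°C in Laemmli buffer, but even that can erase a very hydrophobic protein's band, probably through aggregation. The hexose transporter behaving well cannot vouch for these four. So my first blot needs unwarmed lanes. I'll digest the pellets with DNase I to cut viscosity, add room-temperature buffer, and split each lysate, including the parent. Half gets 45 minutes on the bench and half gets 37°C. I'll load them side by side and take a long exposure. No line gets a "no" from a warmed sample alone.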